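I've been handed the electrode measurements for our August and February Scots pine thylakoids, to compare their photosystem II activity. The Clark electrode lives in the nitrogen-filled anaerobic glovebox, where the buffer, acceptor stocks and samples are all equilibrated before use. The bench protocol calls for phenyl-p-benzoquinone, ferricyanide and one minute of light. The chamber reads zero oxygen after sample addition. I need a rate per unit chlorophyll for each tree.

Does anything need changing? In air, pine thylakoids take up oxygen under illumination despite the acceptors, and cold-acclimated ones take up more, which inflates the seasonal difference. That would call for bubbling nitrogen before and after adding the sample. But everything here is already equilibrated in the glovebox, and the loaded chamber reads zero, so bubbling has nothing to remove. I'll follow the protocol as written, fit the early linear slope before much evolved oxygen accumulates, correct for drift, and report net rates per unit chlorophyll.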